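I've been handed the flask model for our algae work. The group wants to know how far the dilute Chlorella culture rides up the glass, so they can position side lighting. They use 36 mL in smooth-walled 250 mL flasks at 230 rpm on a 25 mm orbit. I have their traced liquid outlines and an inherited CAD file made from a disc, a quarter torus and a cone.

Those last two pieces must meet at a kink. I'd happily ignore a submillimetre offset in still liquid, but here it could cost up to 15 mm of crest and tail height and invent a shoulder. Tuning surface tension or contact angle won't recover that.

So I'll measure corner radius r, maximum inner radius R and cone angle α from vertical, extend the arc to 90° + α, and attach the cone at height r(1 + sin α), radius R − r(1 − cos α). I don't know the effect's size at our settings, so I'll check both versions against the tracings.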